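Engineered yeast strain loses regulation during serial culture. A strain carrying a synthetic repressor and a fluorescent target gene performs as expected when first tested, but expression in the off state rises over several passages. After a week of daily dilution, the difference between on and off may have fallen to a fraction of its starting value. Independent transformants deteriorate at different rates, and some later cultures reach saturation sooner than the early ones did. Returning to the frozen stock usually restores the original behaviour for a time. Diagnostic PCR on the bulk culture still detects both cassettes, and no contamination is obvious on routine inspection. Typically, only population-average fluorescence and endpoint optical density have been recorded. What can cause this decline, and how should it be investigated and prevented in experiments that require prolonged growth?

The likeliest cause is that the repressor slows growth, so cells that lose its function take over. Mutation, recombination between repeats and plasmid loss can all escape bulk PCR.

1. Run flow cytometry on early and late passages. A growing bright subpopulation suggests takeover, whereas a uniform shift suggests changed conditions or expression.
2. Sequence both cassettes from bright clones. Restoration by fresh repressor implicates the original repressor, while failure points to operators or host.
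3. Compare growth rates with repressor-free and binding-defective controls to distinguish expression burden from off-target repression.

For prevention, integrate single copies, avoid repeated sequences, and lower repressor expression or make it inducible. If binding causes the cost, use a more specific DNA-binding domain, such as TetR in place of a three-finger protein, whose short site can bring a fused corepressor to native genes even at modest expression. Start independent replicates from frozen stock, and limit generations to the validated stable period.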